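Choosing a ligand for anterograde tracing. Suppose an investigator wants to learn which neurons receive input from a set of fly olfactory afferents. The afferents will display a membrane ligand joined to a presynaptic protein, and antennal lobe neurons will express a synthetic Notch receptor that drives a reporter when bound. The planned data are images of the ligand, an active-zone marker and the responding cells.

Judge the ligand by the cells it labels, because correct localization does not establish specificity. An overexpressed neurexin fusion can mark projection neurons of unconnected glomeruli despite reaching active zones, most likely by signaling away from synapses. With synaptobrevin or syndecan fusions, uniglomerular labeling stays within donor glomeruli, though some partners go undetected.

Laboratories disagree in their results, so run your own check, beginning with these two. Express each in one glomerulus's afferents, tally labeled uniglomerular neurons inside and outside it across 10–20 lobes, and compare with driverless flies. Adopt whichever finds known partners without raising non-partners above background.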